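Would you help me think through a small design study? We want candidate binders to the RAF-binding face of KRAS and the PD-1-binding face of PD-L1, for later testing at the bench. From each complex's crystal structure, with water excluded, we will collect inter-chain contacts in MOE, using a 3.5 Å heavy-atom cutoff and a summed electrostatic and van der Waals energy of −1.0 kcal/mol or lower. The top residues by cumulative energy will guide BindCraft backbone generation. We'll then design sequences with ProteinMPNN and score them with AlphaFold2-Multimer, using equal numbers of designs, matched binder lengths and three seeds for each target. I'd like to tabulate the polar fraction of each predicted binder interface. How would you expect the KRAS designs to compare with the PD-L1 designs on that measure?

Let's sketch the two surfaces. KRAS meets RAF through a charged patch including Asp33, Glu37 and Asp38, with exposed backbone available for strand pairing. PD-L1 offers a flatter, more hydrophobic patch around Ile54, Tyr56, Met115 and Tyr123.

If our comparison proved wrong despite matched lengths and seeds, we would look back to hotspot selection, which every design for a target inherits. MOE's scoring without water may favour salt bridges, and other software could reorder the residues. To reverse the comparison, though, it would have to move the binders onto chemically different surfaces. Our candidates all lie within compact native interfaces, and a binder covers much more than its hotspots. Picking PD-L1's charged rim residues could narrow the gap, but the binder would probably still cover the hydrophobic centre.

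We might also worry that the design pipeline favours hydrophobic packing. That could lower both polar fractions, but covering KRAS's acidic patch still calls for polar partners.

We should therefore expect the KRAS binders to have a higher average polar fraction, particularly through Arg and Lys, with overlapping distributions. We should use one definition of polarity, especially for tyrosine, and confirm that the predicted poses occupy the intended faces.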